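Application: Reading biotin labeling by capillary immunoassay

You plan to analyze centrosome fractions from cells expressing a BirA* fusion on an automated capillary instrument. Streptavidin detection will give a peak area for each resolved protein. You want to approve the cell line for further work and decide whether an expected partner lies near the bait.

Symptom: The fusion or its expected partner gives a small peak.

Background: Peak area reports recovered biotin, so it cannot rank distances any more than band darkness can. On blots of isolated Dictyostelium centrosomes, γ-tubulin-BirA* is faint while labeling CDK5RAP2 heavily. For other proteins and readouts, use the checks below.

If the fusion peak is small, examine localization and compare the remaining peaks with a ligase-only sample. Approve a correctly localized fusion that labels neighbors. When nothing rises above the control, check expression, enzyme activity and biotin supply.

If the partner peak is small, make the partner the bait before ruling it out, again using BirA*. Run both lines and the control together, with antibody assays to assign both proteins. Look for labeling of the original bait, resolved from the new fusion. This can recover a missed neighbor without explaining the miss.

Decision: When only other proteins are labeled, take the unconfirmed pair to another assay. When the new fusion localizes properly and the original bait exceeds background, accept proximity.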